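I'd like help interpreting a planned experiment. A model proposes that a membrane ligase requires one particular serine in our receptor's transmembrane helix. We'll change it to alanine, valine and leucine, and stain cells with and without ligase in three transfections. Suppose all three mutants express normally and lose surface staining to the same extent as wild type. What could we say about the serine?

You're testing a requirement with small edits, which often calls for caution because the edited piece can jam something that would work without it. With membrane ligases, a substitution can confer resistance even when the native helix sequence is dispensable. That is why resistant mutants need a whole-helix replacement before anyone claims a requirement.

This error needs a loss of function to misread, however, and your supposed result contains none. The ligase would be acting normally on three receptors that lack the serine. No further construct is needed for that question, so conclude that the serine's side chain is not required for downregulation under your conditions.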